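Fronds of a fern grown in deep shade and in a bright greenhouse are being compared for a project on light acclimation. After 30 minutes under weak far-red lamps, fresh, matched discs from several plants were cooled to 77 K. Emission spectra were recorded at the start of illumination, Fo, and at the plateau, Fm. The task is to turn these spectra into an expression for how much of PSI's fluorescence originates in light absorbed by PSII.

Begin with what reaches the detector. At any far-red wavelength, Fm = D + T + N, where D is direct PSII emission, T is PSI emission fed by transfer, and N is intrinsic PSI emission. We want S = T/(T + N).

Suppose that N stays fixed during induction, that 690 nm reports PSII alone, and that each photosystem has one Fv/Fm at all wavelengths. Both D and T follow PSII excitation, so with R = (Fm − Fo)/Fm:

R/R690 = (D + T)/Fm

The simple ratio thus lumps direct emission together with transfer. Defining γ = D/Fm gives R/R690 = γ + (1 − γ)S, and hence:

S = (R/R690 − γ)/(1 − γ)

It also follows that N = Fm(1 − R/R690), whatever γ is.

One wavelength cannot separate γ from S, so the decisive information is spectral shape. In leaves, D behaves as a long, shallow slope, approximately a + bλ, while PSI forms a band that drops away sooner. Writing RI = S·R690 for pure PSI emission, we obtain:

γ(λ) = (a + bλ)/Fm(λ)

R(λ) = RI + γ(λ)(R690 − RI)

Since R690 exceeds RI, R is smallest exactly where contamination is smallest. Past that point, Fm shrinks faster than D, and both γ and R climb. This leads to the procedure.

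1. For each growth condition, compute R at 690 nm and at each 10 nm step from 730 to 780 nm.
2. Assign PSI to the minimum. Its usual position near 750 nm is known from only a few flowering plants, so locate it for the fern.
3. Insert the measured Fm spectrum and determine a, b and RI by least squares over 730–780 nm. Refit with a mildly curved, decreasing D to see how much the assumed shape matters.
4. Confirm that the trough is reproduced, that every measured R exceeds RI, and that γ stays within zero to R/R690, as non-negative D and T require.
5. Evaluate S at the minimum, accompanied by its range for γ from 0 to 0.20.

The result applies to this pretreatment at 77 K and does not carry over to room temperature.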